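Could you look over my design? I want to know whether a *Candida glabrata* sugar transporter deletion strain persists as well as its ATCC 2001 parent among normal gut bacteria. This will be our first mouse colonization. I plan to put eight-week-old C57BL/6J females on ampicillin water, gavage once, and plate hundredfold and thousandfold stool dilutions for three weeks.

Leave out the ampicillin, because it disrupts the bacteria your question depends on. Untreated mice can stay colonized for three weeks, though at only about 10³ CFU/g in the cecum, a level your dilutions would miss.

Try the parent alone in a few cages first. Outcomes vary among labs, and your mice may well clear it within days to two weeks. Use filter tops, standard chow and plain water, and gavage 10⁸ viable cells. House saline controls apart.

Sample each mouse on days 1 and 3, then twice weekly through day 21, when you also take the cecum. Spread undiluted homogenate on chromogenic Candida agar. With 50 mg in 1 mL and 0.1 mL per plate, multiply colonies by 200 to get CFU/g, and add plates if counts are sparse.

Believe negative results if the dose was viable and the plating sensitive. Ampicillin at 1 mg/mL would be the next thing to try, although it changes your question. Bring in the mutant once most pilot mice plateau and end positive with clean controls, and compare both the fraction positive and log CFU/g.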